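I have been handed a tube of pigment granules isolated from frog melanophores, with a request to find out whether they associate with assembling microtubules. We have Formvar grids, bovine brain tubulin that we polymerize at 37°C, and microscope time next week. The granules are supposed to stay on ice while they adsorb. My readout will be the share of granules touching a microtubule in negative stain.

I should follow the cold serum and albumin blocks with another block at 37°C, before any tubulin goes on. That means 15 minutes on 10% goat serum and a quick rinse. I will put protease inhibitors at 1:100 in both serum steps, since warmth puts the granules' surface proteins at risk.

Going straight from ice to the reaction is tempting, but the film itself could then retain microtubules. Any granule lying in their path would enter my tally as a binder. Merely warming the grid in buffer would do nothing to coat sites that may open up with temperature.

This precaution has mostly qualitative backing from a single system, so I need my own check. I will count microtubules per random field on granule-free grids with no blocking, cold blocking, and cold plus warm blocking. I want plenty on the first and hardly any on the last, and I will increase the warm blocking time if sticking continues. Then I can compare granules with equally sized latex beads prepared identically.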